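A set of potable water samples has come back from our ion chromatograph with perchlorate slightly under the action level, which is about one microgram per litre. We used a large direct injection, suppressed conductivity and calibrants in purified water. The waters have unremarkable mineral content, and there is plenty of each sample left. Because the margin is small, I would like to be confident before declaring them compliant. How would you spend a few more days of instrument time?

Most analysts would run more replicates and a fresh check standard. Both could look perfect while the samples were over the limit. Everyday dissolved anions leave a long tail beneath perchlorate in large injections, making its peak hard to integrate. At your level, results may be 30–50% too low, and neither repetition nor switching to peak height repairs that.

1. Find the size of the shortfall. Not every laboratory observes it to the same degree, so test your own instrument. Analyse the main anions, match them in a water without perchlorate, and add perchlorate at the action level and at one higher level. The ratio of each response to an equally concentrated purified-water calibrant is the recovery.

2. Reassess what you have. Estimated concentration equals the reading divided by the low-level recovery at your original volume. If you recover two-thirds, anything reading above two-thirds of the action level is a probable exceedance. Avoid factors from heavy spikes or standard additions, which can hide much of the loss.

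3. Repeat the spikes with smaller loops. Recovery should improve as sensitivity declines, and you want 85–115% with the action level still measurable.

4. If that proves impossible, dilution is an option only for samples with signal to spare. Yours will need barium/silver/hydrogen-form cartridges to strip sulfate, chloride and carbonate. Unless calcium is known to be sufficient for the barium resin, add calcium chloride. Flush with 15 mL of water, apply sample no faster than 2 mL/min, and collect after the first 6 mL. Accept only a peak resolution of 1.3 or more.

5. Process blanks and trace spikes identically. Treatment can still leave a modest low bias, and reporting below about 1.5 µg/L requires separate validation.

6. Settle the remaining marginal samples by matrix-matched calibration or mass spectrometry, and withhold the compliance statement until then.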